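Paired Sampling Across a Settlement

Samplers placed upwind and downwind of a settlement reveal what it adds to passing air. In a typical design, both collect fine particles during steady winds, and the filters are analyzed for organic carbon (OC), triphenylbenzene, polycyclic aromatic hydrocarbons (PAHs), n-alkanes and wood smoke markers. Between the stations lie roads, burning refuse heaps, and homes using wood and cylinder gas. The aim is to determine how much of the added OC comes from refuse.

Apportion each station's OC by chemical mass balance, with a gas profile in both base models, and then subtract upwind refuse OC from downwind refuse OC. Natural gas can represent cylinder gas where no better profile exists.

Gas seems dispensable because it has no exclusive marker and may account for a fiftieth of the OC or less. Its PAHs, however, can be abundant. A model lacking gas may supply them by making refuse about half as large again, accepting a poorer match to triphenylbenzene in exchange for better matches elsewhere. Subtraction will not reliably cancel this error, because the settlement's gas emissions reach only the downwind station.

For each station, calculate gas's share of every marker as gas OC times its marker-to-OC ratio, divided by the measured concentration. Consider omission only if all these shares are small. Since the size of the bias is not well established, also solve both models without gas and report how the refuse increment changes. Nearly unchanged fit statistics and a smaller unexplained remainder are no grounds for preferring that version.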